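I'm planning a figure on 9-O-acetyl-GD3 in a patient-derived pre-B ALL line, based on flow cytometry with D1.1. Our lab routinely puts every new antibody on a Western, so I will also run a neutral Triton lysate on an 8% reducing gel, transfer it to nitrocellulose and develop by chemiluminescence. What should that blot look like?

Your antibody is named for a whole molecule, but needs only a little of its structure to bind. Whether such a fragment survives a procedure is hard to guess from its behavior on another carrier. Microscopists meet this with borohydride, which bleaches dyes on antibodies yet, for no known reason, leaves a similar dye bright on the DNA label EdU.

Your fragment is a glycan, and proteins probably carry similar ones. If you reason that a lipid antigen means an empty lane, you will dismiss true binding as dirt and attribute too much of your flow signal to ganglioside.

Expect numerous bands. Sizes may vary between lines, but look near 75 kDa and near 100 kDa, where the band is attributed to sialylated nucleolin. Protein-bound 9-O-acetyl sialic acid can survive the gel and transfer, though not every band need contain it. Probe an adjacent strip for nucleolin, and treat replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer to test whether D1.1 needs the acetyl group. Describe the flow result as antibody binding, and support any ganglioside claim with thin-layer immuno-overlay of lipids never exposed to alkali.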